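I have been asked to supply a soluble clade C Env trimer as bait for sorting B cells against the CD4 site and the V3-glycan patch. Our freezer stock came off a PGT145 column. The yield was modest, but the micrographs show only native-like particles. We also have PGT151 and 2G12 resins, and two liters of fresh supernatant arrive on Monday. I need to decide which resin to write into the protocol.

Above all, I must split Monday's harvest across all three resins and give the eluates identical size exclusion. The less selective 2G12 will be my reference.

My instinct was to stay with PGT145, since it binds the apex and I care about other sites. But a column keeps whole molecules, and the ones it prefers can carry different glycans all over their surface. Good micrographs won't reveal that. My freezer stock could be the skewed material, and its modest yield is a hint. I'll also look in our records for low PGT145 stoichiometry or shallow or plateauing neutralization curves, though complete neutralization wouldn't clear it.

Then I'll capture equal amounts of each preparation for surface plasmon resonance and probe the apex, V3-glycan patch, outer-domain glycans, CD4 site, interface, fusion peptide and gp41. I mustn't normalize to VRC01, because its binding may move too.

I'll read binding level and dissociation separately, since an antibody can hold tightly to a smaller share of the molecules. Fab titrations will give me Fabs per trimer as (maximum Fab response / captured trimer response) × (trimer mass / Fab mass).

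Where preparations differ, I'll request site-specific glycan mass spectrometry. A global profile could hide opposite changes at individual sites. Any match with binding will still only be a correlation.

Finally, I'll pick the resin that best preserves my two target sites. I provisionally expect better VRC01 and PGT121 binding from PGT151 or 2G12 material, but that direction is known for just one genotype, so my measurements will decide. If the sorting project later needs broad coverage, I'll consider 2G12 or a mixture. I won't infer neutralization sensitivity from any of these binding results.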